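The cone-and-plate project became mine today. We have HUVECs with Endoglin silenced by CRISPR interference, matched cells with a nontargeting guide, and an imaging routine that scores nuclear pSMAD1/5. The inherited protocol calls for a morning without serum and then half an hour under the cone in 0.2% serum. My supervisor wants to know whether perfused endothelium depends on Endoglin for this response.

Before booking the instrument, I should work out what the cells will be bathed in. Taking whole serum as 0.5–15 ng/mL BMP9 and multiplying by 0.002 gives 1–30 pg/mL, short of the roughly 50 pg/mL that half-activates ALK1. A protein that helps catch ligand could look indispensable there, however I generate shear or detect the signal.

My main dishes will therefore stay in complete medium with 20% serum, never starved, and so will their static partners. I will use 1 and 30 dyn/cm², raising the speed gradually for long high-shear runs and guarding against evaporation. Separate dishes get fixed at 30 minutes and 24 hours, because an early image cannot show the adapted state. The inherited protocol becomes a side comparison.

Against matched controls, I expect silenced nuclei to be dimmer in low serum, similar early in rich medium, and brighter after a day. Only a deficit in rich medium would support dependence. Those expectations rest on limited culture work, so I need independent repeats on our rig.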